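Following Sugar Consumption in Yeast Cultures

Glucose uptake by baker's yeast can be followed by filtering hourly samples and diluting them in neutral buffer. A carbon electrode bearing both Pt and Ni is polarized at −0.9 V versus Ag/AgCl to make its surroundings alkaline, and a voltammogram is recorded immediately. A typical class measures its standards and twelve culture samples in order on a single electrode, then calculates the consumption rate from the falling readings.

Electrode fouling can exaggerate that rate. End each measurement with 60 s at −0.2 V, unstirred, before exchanging the solution and pulsing again. Platinum provides the alkalinity here, but nickel oxidizes the sugar, and a mildly negative potential is thought to release gluconate bound to it. The positive cleaning familiar from platinum is a poor guide: even 0 to +0.2 V harms reusability. The strong cathodic pulse alone does not preserve the response either. Because these settings are only a starting point, verify that repeated top standards give steady raw currents in your diluted medium.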